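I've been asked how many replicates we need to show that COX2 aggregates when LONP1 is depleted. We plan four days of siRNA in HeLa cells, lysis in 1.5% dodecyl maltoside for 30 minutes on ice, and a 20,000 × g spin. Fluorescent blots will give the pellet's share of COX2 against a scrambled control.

Before counting cultures, I notice that we're crediting a whole signal to one process. If a second process feeds it, the estimate runs high in every replicate. Gut physiologists meet this when they call all phosphate uptake diffusion: carrier proteins contribute too, even when saturated, so the tissue looks leakier than it is.

Our total is the pellet, which holds easily dispersed material alongside resistant aggregates. COX2 is a membrane protein, and probably comes down in loose assemblies or half-extracted membranes. We could overstate its aggregation very reproducibly, and a soluble scrambled control wouldn't warn us.

In LONP1-depleted cells, sonication largely releases COX2, while the matrix proteins CLPX and TID1 stay insoluble. So I'll start with a pilot, splitting each lysate and giving half eight 5-second pulses on ice, in detergent, before spinning both identically. CLPX should remain in the depleted pellets, with SOD2 and VDAC extracted. I'll base the replicate number on the size and scatter of whatever COX2 excess survives. If none does, I'll report detergent-insoluble but sonication-sensitive material.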